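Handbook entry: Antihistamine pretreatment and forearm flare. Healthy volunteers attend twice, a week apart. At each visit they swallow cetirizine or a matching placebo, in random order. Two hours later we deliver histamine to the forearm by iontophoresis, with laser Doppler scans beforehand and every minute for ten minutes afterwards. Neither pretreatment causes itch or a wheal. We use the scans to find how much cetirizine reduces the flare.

1. Subtract each volunteer's placebo flare from their cetirizine flare at matching times. This ordinary paired comparison is right because the pretreatment is swallowed, so no needle or injected fluid has disturbed the site.
2. Obtain those areas by counting contiguous pixels above the site's baseline mean plus two standard deviations, then multiplying by pixel area. Separate thresholds allow for differences in resting perfusion.
3. Report the mean difference and its confidence interval, since responses vary between people.
4. Reserve injection-only controls for pretreatments injected into the imaged skin, which can flare without itch or wheal. Expect about 3 cm² from 100 µl of intradermal saline, and roughly double with 1 mg furosemide. That background must be measured before a later challenge is interpreted, but this protocol has no such injection.
5. If you ever switch to intradermal dosing, first scan drug and saline without histamine. The figures above rest on limited evidence and results differ between labs, so they need a local check.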